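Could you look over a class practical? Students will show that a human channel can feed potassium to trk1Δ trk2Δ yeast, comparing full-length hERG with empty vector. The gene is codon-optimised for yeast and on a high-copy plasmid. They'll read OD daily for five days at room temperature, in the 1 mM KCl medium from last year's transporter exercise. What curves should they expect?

People often fret about human codons, but your optimised gene takes care of that.

I'd look instead at carrying a concentration over from one protein to another. Each has its own minimum, and beneath it, modest ability is indistinguishable from none. Membrane biochemists meet this with CORVET, a complex that ties vesicles together but seems idle when given only the small amount of signalling lipid customary for a related complex.

With last year's potassium, your students may get two flat lines and conclude that hERG can't conduct in yeast.

Rescue by hERG can require about 5–10 mM KCl, with none at 1 mM. It hasn't behaved alike in every lab, so rehearse before term. Pregrow both strains at 100 mM, wash well, and start them at OD 0.05 in a series from 0 to 100 mM that includes 5, 7.5, 10 and 15. Give the class the concentration just short of empty-vector growth, after confirming that the hERG curve reliably rises there.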